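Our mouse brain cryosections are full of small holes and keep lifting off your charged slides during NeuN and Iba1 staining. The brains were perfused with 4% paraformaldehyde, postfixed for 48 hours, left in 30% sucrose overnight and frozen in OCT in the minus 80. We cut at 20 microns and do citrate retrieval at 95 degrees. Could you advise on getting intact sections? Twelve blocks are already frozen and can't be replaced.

The holes are most likely ice crystal damage, because overnight sucrose may not fully penetrate a whole brain and freezing in the minus 80 is slow. Retrieval at 95 degrees then lifts the weakened sections. Existing holes cannot be repaired, but you have a good chance of getting usable staining from these blocks.

First, examine a freshly cut, unstained section. A spongy pattern throughout indicates freezing damage. Tears or chatter call for a new blade and 30 minutes of block equilibration at about minus 20. If holes appear only after staining, retrieval is responsible.

Next, try omitting retrieval, as NeuN and Iba1 usually work without it. Your 48 hour postfix may weaken the signal, so compare adjacent sections with no retrieval and with citrate at 70 to 80 degrees for 30 minutes, cooled in the buffer. Use fresh charged slides, dry the sections overnight at room temperature or for one to two hours at 37 degrees, and wash gently in a jar.

If they still lift, cut at 40 microns and stain free floating, with 0.3% Triton and primary antibody for 24 to 48 hours at 4 degrees, mounting afterwards. For sections too fragile to float, use chrome alum gelatin coated slides.

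Work this out on an unneeded region of one block, keeping the other eleven frozen. As a last resort for a crumbling block, thaw it, re-equilibrate in 30% sucrose and refreeze quickly, which may improve cutting but risks further damage. Process all twelve alike, and be cautious about measuring microglial branching, which suffers more than cell counts.

For future brains, postfix overnight, then use 15% and 30% sucrose until they sink in each, usually two to three days in total. Blot off surface sucrose so the OCT grips, and freeze in isopentane chilled on dry ice.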